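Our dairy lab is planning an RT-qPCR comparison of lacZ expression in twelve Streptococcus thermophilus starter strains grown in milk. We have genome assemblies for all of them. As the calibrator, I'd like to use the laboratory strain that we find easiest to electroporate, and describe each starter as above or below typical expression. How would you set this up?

Begin by checking whether the laboratory strain resembles the starters, because easy electroporation is no evidence that it is typical.

In CC17 group B Streptococcus, the readily transformed strain BM110 lacks SagCOH1II, a restriction-modification system carried by about 90% of its lineage. That system blocks plasmids and raises nanR mRNA through methylation, so BM110 gives a misleadingly low baseline for that gene. The effect is narrow in plain broth, and a counterpart in S. thermophilus is unproven. With assemblies in hand, though, carriage is an inexpensive place to start.

1. Search the reference and all twelve starters for restriction-modification genes, using a resource such as REBASE. Note any missing or disrupted systems.
2. Where strains differ, confirm methylation by methylation-aware sequencing or a digest suited to the recognition site. The Cfr13I test used for SagCOH1II is not a general test for other systems.
3. Grow at least three independent cultures per strain in milk and harvest at a matched growth stage. Milk is too opaque for direct OD600 readings, so use a clearing procedure or growth curves based on cell counts.
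4. Measure lacZ and a housekeeping gene that you have verified as stable in milk. Check primer efficiencies and include controls without reverse transcriptase.
5. Calculate ΔCt as the lacZ Ct minus the housekeeping Ct. If carriage differs, compare carriers with noncarriers and see where the laboratory strain falls. A gap would suggest a link without proving cause, and some systems methylate DNA without altering transcription.
6. Choose the calibrator, subtract its mean ΔCt from each sample's, and report 2^(−ΔΔCt), provided that both assays amplify near 100% efficiency.

Keep your laboratory strain if it shares the starters' active systems or its lacZ level sits comfortably among theirs. If it differs in both respects, calibrate to a starter with the majority's systems.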